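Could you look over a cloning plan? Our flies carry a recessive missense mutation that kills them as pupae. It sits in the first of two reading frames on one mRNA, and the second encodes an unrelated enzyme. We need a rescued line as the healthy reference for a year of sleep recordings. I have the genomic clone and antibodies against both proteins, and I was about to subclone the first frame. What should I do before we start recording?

Clone the whole fragment, with both reading frames intact and naturally arranged. A missense change can destabilize the shared mRNA or alter its translation, lowering the enzyme even though its sequence is normal. Supplying only the first protein could then give you living but enzyme-deficient flies, whose poor performance would hide defects in your experimental groups.

1. Drive the fragment with a promoter already known to rescue, or validate the one you choose.
2. Blot replicate larval samples from wild type, mutants and rescued mutants. Divide each enzyme signal by its loading control, then by the wild-type ratio. Look for recovery to about 1.
3. Score every emerging adult for signs of enzyme loss before discarding malformed flies.
4. Compare sleep with background-matched wild type, since survival can take less protein than normal behavior.
5. Check for overdose using zero, one and two transgene copies in wild type, with matched insertion-site controls.

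Evidence for such depletion is narrow, and your allele may spare the enzyme. Use the shorter construct only if your blots show that it does.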